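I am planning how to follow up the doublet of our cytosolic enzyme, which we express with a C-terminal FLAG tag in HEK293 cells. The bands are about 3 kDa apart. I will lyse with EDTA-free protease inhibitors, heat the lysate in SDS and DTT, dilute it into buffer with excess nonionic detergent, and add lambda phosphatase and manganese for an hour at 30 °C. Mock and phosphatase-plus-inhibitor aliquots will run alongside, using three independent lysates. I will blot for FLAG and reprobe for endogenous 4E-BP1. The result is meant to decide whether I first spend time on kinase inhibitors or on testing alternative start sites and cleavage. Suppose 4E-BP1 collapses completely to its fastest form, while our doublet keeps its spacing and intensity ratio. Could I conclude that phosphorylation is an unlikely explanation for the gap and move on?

An unchanged doublet is informative only if the phosphatase had a fair chance to act, and your 4E-BP1 result would speak directly to that. Leftover SDS, too little manganese or an inactive enzyme could each produce a false negative. But 4E-BP1 is in the same tube, carries several phosphates, and would have collapsed completely. Provided its slower forms persist in the mock and inhibitor lanes, those failures are ruled out.

Could your enzyme's phosphate be harder to reach? In a native lysate that would be a real concern, since 4E-BP1 is largely disordered, whereas a folded enzyme or its partner can shield a site. You have heated everything in SDS and DTT, however, which should remove that protection. Some refolding or aggregation after dilution is possible, but it would have to protect nearly every molecule, in three lysates, to leave the ratio unchanged. Lambda phosphatase also acts on serine, threonine and tyrosine phosphates, so the usual residues are covered.

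The heating helps in another way, because it inactivates kinases that might put phosphate back during the hour at 30 °C. Cellular phosphatases could remove some before heating, but the gap you are trying to explain has survived that interval. Selective loss of either form during dilution or incubation would tend to change the ratio, which holds steady. A protease could have clipped the protein during lysis, particularly without EDTA, but that would be a cleavage explanation and belongs with your next experiments.

Those experiments also suit what you see. Both bands retain the C-terminal FLAG, so a difference in length would lie at the N-terminus and amount to roughly 25 to 30 residues, if mobility reflects size. Your result would not establish that, since another modification could also shift the band.

So yes, you could conclude with good confidence that phosphorylation is unlikely to explain the gap. An unusually resistant site remains possible, but is too remote to justify kinase inhibitors first. Run the assay as planned and, given that outcome, move on to start sites and cleavage.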